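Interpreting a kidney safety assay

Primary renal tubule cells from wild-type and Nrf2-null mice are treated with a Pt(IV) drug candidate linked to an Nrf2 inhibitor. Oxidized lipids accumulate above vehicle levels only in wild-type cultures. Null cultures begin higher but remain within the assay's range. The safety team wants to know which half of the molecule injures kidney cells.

The candidate must enter cells and be reduced before either half acts. As a rough linear model, write S − B = U × f × E. Here S is signal, B is baseline, U is uptake, f is the fraction activated, and E is effect per unit of released drug.

Dividing null by wild type gives:

Response ratio = U ratio × f ratio × E ratio.

Target dependence concerns E, but Nrf2 also governs reductants and may lower f. Knowing B and having headroom fixes neither U nor f. Glutathione cannot supply f either, because protein cysteines can reduce Pt(IV).

Therefore, measure both terms in each genotype at several times. Obtain U from total cellular platinum, and estimate f by LC-MS as released ligand/(released ligand + intact prodrug). Only when both ratios approach one does the lost response isolate E. Include matched cisplatin, which removes f from the equation and tests platinum directly.

Laboratories disagree on which reductants matter, so check yours by remeasuring U and f in wild-type cells after buthionine sulfoximine.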